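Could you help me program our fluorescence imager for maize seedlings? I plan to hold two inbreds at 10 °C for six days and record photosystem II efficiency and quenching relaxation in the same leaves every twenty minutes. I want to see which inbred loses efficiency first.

Make hourly readings your starting point, and find out whether your seedlings tolerate them. In chilled Arabidopsis, saturating-pulse measurements at shorter intervals are reported to cause substantial inhibition. That evidence is preliminary and may not carry over to maize, but if it does, your ranking could partly reflect sensitivity to being measured.

For each inbred, keep matched seedlings in the same cold and light, omitting their daytime pulses and dark periods. Include them in the same run, because fluorescence values shift between runs. Compare the groups on growth, predawn Fv/Fm and one closing ΦPSII reading.

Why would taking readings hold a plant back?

Nobody knows yet. The flashes might be responsible, or the darkness used to follow relaxation might be. Neither has been shown, which is why your comparison seedlings should skip both.

If the hourly seedlings fall behind, try a longer gap and compare again. Use twenty minutes only after that schedule has itself shown no cost in either inbred.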